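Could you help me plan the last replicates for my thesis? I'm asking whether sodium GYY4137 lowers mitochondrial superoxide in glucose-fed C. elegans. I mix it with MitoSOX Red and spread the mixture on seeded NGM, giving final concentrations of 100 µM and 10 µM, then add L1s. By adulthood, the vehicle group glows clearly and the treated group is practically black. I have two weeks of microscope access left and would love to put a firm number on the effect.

Black worms can result from that mixture itself, because GYY4137 can quench MitoSOX before the animals take it up. Further identical replicates could simply reproduce an artifact.

Start with a worm-free check, as this interference is not well characterized. Spread vehicle, donor, dye with vehicle, and your usual mixture on seeded plates, incubate as normal, and compare color and fluorescence. Also measure all four in buffer with xanthine and xanthine oxidase. Divide (mixture − donor alone) by (dye with vehicle − vehicle alone). A ratio convincingly below one means your current images cannot answer the question.

Meanwhile, start dye-free cultures and stop premixing. Wash the young adults three times in M9, then stain both groups on donor-free 10 µM MitoSOX plates, shielded from light. Give them an hour on ordinary seeded plates and image the terminal bulbs with identical settings.

Use week one to pilot this unvalidated approach, finding the shortest useful staining time and checking carryover with briefly dosed controls. Use week two for replicates and membrane potential measurements. Claim lower superoxide only if an independent redox readout agrees.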